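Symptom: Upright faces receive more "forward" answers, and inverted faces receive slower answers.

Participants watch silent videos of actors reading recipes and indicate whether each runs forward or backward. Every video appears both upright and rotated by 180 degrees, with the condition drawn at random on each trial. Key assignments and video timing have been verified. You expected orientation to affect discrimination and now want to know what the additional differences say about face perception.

Likely cause: The trial order may be responsible. Participants can partly answer "Does this look normal?", pairing upright with forward and inverted with backward. Switching orientation may also delay inverted responses. Neither mechanism is firmly established.

Fix: Hold orientation constant within each block and change it only at a rest break. Run half the participants upright first and half inverted first. Keep playback direction random and evenly split, reuse the same videos, and accept responses once each video ends.

Verification: Convert each participant's "forward" rates for forward videos (H) and backward videos (F) to normal deviates, z, separately by orientation. Calculate c = −[z(H) + z(F)]/2 and d′ = z(H) − z(F). Expect the gaps in c and log reaction time to shrink, perhaps beyond detection, while the upright advantage in d′ stays. Test each c against zero too, since a general "forward" preference, shown by negative values, can persist. Check whether block order matters.

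If you cannot rerun: Report the sensitivity effect, and state that the other differences may reflect response association and switching costs.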